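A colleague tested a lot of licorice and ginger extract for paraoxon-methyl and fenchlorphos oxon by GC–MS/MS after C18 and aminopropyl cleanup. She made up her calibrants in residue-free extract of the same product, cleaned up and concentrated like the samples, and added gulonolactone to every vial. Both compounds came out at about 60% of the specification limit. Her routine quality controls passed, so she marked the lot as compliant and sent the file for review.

Results like these come from comparing sample peaks with calibrant peaks, so both must respond alike. Against solvent standards, these two oxons can read about half their true level in herbal extracts, even with gulonolactone in every vial. The protectant combined with the matrix may itself suppress them while helping other analytes. A reading at 60% of the limit would then mean holding the lot. Her calibrants, however, contain the same matrix and protectant as her samples, so any suppression is already compensated. Doubling would be wrong, and her conclusion stands.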